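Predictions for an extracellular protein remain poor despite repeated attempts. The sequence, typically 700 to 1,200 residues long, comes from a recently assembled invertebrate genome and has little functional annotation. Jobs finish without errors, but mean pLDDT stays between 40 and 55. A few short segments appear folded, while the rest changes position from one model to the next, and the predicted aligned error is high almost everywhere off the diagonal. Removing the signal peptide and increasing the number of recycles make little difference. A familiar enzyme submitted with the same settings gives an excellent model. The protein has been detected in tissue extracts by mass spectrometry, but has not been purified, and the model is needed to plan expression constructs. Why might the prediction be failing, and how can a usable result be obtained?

The likeliest cause is too few homologues in the alignment, although the protein may also be largely disordered. The enzyme control makes a software fault unlikely.

1. Check alignment depth at each position. Below roughly 30 effective sequences, add homologues from related genomes and transcriptomes and rerun with a custom alignment. If coverage collapses over low-complexity repeats, try Jackhmmer, since ColabFold's default MMseqs2 search can miss matches there and leave them as coil. Any new fold needs experimental testing.
2. Check disorder with IUPred or metapredict. Long Pro/Ser/Thr-rich or repetitive stretches may have no single fold, so predict the intervening regions separately in overlapping pieces of 200 to 400 residues.
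3. Check the gene model against RNA-seq and the detected peptides, correcting fusions or missing exons.

Design constructs around segments with pLDDT above 70 and low internal PAE, trying several boundaries and preserving disulfide pairs. If none emerge, use HHpred and conservation to choose boundaries, then screen for secretion in insect or mammalian cells.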